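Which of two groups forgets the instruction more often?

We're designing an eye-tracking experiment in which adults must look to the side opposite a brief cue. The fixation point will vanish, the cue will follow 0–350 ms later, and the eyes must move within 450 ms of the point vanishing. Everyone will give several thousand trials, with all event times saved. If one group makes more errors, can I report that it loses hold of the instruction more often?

Best answer: You could end up calling a group forgetful when it merely moves sooner. In urgent human tasks like yours, the earliest movements are guesses, those starting about 100 ms after the cue go mostly toward it, and later ones quickly reach a steady accuracy. An error total blends all three.

Subtract cue onset from movement onset on every trial, keeping the fast guesses. Plot correct / (correct + cue-directed errors) against that interval in sliding 40 ms bins for each person. Labs differ in their findings, so locate the dip and the level stretch in your own data. Compare the groups' curves, and count lapses only where each group's curve has levelled. Even those errors could reflect a late pull from the cue, so describe them as plateau errors.

Follow-up: Is that guaranteed to give me a lapse rate with our deadline?

Reply: No. A group's accuracy could still be rising at your longest intervals. Run a pilot, and if that happens, first try a later deadline with sampling beyond 300 ms. Report lapse rates only once both curves flatten.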